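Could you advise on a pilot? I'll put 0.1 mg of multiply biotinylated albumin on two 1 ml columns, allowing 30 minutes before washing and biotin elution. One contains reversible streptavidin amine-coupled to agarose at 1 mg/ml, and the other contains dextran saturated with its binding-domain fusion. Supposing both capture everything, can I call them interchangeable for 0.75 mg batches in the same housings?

You would be extrapolating from nearly empty beds to nearly full ones. A light load conceals how many binding sites a material has, and that number can fall when a ligand is anchored through an extra domain, probably because the domain needs space too.

Both pilots should succeed, but the fusion runs out near 0.5 mg. Calling them equivalent could cost you a third of every batch.

For a fixed housing, rank them by tetramers per ml times albumins per tetramer. Expect roughly 15 nmol × 1 for the agarose and 5 nmol × 1.5 for the fusion, so the less efficient ligand gives twice the capacity. Repeat the pilot with 2 mg per column, subtract flow-through and washes from input, and assay the eluates. Plan on the agarose, provided your batch is within 80% of its measured capacity.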